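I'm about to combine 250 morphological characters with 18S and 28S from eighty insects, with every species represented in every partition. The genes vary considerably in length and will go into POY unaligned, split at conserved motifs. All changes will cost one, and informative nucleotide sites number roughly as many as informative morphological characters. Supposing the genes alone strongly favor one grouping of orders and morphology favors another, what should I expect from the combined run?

The familiar fear is that sequences will swamp morphology by sheer numbers, but your informative characters are about evenly balanced.

The two sources are unequal in another respect, because only one can be reinterpreted during the search. When a fixed set of observations competes with an adjustable set, the optimizer can reduce their conflict by adjusting the latter, which then resists less than its apparent strength suggests.

Your morphological cells stay as scored, whereas nucleotides can be matched afresh for each candidate tree. Expect a lean toward morphology, and less visible conflict than really exists. Even a strong molecular grouping can vanish, though I can't predict whether yours will. You could easily mistake that for the genes having been fairly outvoted.

Equal costs won't stop this, so restrict what can move. Align to secondary-structure templates and confirm the stems by compensatory substitutions. Load the confident regions, usually most sites, as prealigned, with gaps as a fifth state. Submit only ambiguous regions for direct optimization, one per fragment, with alternative structures and insertions in different helices kept apart. Limited evidence suggests that this gives a more stable tree, without showing that it is the true one. Keep morphology at weight one, and follow your disputed grouping through the fixed-site, molecular and constrained combined analyses.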